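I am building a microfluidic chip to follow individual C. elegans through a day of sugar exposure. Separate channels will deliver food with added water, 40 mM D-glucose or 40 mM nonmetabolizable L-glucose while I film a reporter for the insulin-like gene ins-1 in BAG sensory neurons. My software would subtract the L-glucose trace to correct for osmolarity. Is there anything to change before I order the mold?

Add a parallel channel for 40 mM sorbitol. On plates, a day of either glucose at 40 mM dims this worm reporter, whereas sorbitol does not. Should the same hold under flow, your software would erase a nonosmotic response.

At a preselected time, such as 24 hours, calculate confidence intervals for each glucose against water and against sorbitol. If L-glucose separates from both, subtract the sorbitol trace instead. If all three solutes shift the signal together, verify osmolarity with a chemically unrelated solute. Order the mold with four channels.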